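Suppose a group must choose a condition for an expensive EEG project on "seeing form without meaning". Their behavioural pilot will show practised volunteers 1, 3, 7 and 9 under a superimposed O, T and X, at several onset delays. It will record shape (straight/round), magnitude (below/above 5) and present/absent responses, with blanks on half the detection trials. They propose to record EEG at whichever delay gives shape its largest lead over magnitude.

**1. Would that lead establish form without meaning?**

No. The mask conceals 1 and 7 more effectively than 3 and 9. Shape puts the difficult digits together and usually leads, clearly so only around 30 to 50 ms. A habit of replying "straight" to nothing is the probable but partly tested explanation. Shape might also take less information.

**2. How should the pilot be analysed?**

Cover about seven delays from chance to ceiling, with 100 trials per task at each. Fit every volunteer's hits and false alarms using P(correct) = s + (1−s)g and s = 1−exp(−(delay/α)^β). Use an α for each digit, shared across tasks, another for blanks, and a single β. The chance of a correct guess, g, follows from one guessing rate per task. Refit with task α values replacing the item ones, and compare AICc.

**3. What follows for the EEG project?**

An item model scoring over 10 lower means visibility could account for the lead, without ruling out an added task effect. Any other outcome leaves it unexplained. In neither case should they book recordings on the premise that the lead demonstrates form without meaning.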